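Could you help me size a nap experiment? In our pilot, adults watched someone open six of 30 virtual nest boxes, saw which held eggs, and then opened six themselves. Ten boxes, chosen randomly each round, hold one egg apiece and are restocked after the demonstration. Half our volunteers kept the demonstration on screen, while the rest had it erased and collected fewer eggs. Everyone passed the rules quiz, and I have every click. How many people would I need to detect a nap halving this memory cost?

First find out how much of that gap could be memory. Erasing a demonstration can lead a minority of adults to repeat it exactly, empty boxes included, even after passing a quiz. They have retained all six locations, yet in a group mean they look forgetful. A nap that improves retention might do nothing for their scores.

1. Check that both pilot groups saw the same spread of demonstrations, from zero eggs to six. Poor ones expose copying best.

2. For each round, count demonstrated egg boxes skipped (M) and demonstrated empty boxes reopened (F). Plot each volunteer's two rates and look for a separate cluster.

3. Flag rounds matching all six boxes, leaving out six-egg demonstrations. Separately flag rounds avoiding all six, leaving out zero-egg demonstrations.

4. Label anyone showing a pattern on at least half their eligible rounds as a copier or avoider, and compare prevalence between groups. This step matters most, so inspect the distribution and try other cutoffs.

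5. Check luck. Someone recalling only the h egg boxes and guessing the rest matches with probability 1/C(30−h, 6−h), where C counts combinations. With four eggs, that is 1/325.

6. Plot errors against h. Copying errors vanish at six eggs, whereas forgotten eggs still cause omissions there.

7. Compute expected eggs lost as (1−p)M + pF, where p = (10−h)/24 is the chance that an unshown box pays. Report the group gap with and without copiers. This split is descriptive, since erasure influences who copies.

Then run your power calculation under both gaps. Sample size scales with variance divided by the squared effect, so an effect half as large needs about four times as many people at equal variance. If hardly any gap remains, pilot again before recruiting. Test recall of boxes and contents separately and ask volunteers what they were attempting, because clicks cannot show whether copiers lost the outcomes, saved effort or assumed a recall test.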